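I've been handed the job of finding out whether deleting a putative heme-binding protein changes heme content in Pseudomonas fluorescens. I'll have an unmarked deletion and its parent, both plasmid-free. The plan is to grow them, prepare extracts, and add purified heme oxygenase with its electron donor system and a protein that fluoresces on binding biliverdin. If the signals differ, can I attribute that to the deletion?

The detection enzyme destroys heme, which makes me stop and check where it acts. Expressed in growing cells, a heme oxygenase sensor can reverse the difference between a mutant and its parent, and leaky expression means that withholding inducer doesn't remove it. That situation calls for empty-vector cultures. Here the enzyme first meets heme after lysis. My cells will have grown without any sensor, so consumption in the well is simply how the assay works.

That leaves me with ordinary assay controls.

1. I'll grow about four independent cultures of each strain in one batch of medium with the same heme supply, and harvest at a matched growth stage.
2. I'll wash the pellets to remove medium heme, record biomass, and extract all samples identically.
3. I'll run hemin standards in extraction buffer, along with a reagent blank. Each extract also gets a well without oxygenase, to account for background fluorescence and any biliverdin already present.
4. I'll check that the reaction reaches its endpoint and that serial dilutions give proportional signals, so that neither the enzyme nor the fluorescent protein limits the reading.
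5. I'll spike known heme into extracts of both strains. Similar recovery will show that one extract isn't inhibiting or quenching the assay more than the other.
6. I'll subtract background, convert signal to heme, normalize to biomass, and calculate the mutant-to-parent ratio with a confidence interval from the biological replicates.

An empty-vector arm would only introduce a plasmid into a comparison that is already free of the sensor. I'll go ahead with the two strains as supplied and, provided these controls pass, attribute a reproducible difference to the deletion.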